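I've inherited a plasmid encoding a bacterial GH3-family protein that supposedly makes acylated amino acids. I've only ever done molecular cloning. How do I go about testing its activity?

Express it in E. coli, assay the crude lysate and have a mass spectrometry facility look for products. An active enzyme can make nothing detectable in living cells, possibly because free fatty acid is scarce. Sequence the plasmid first, checking that GH3 means the acyl-adenylating family rather than glycoside hydrolase family 3.

- For a T7 plasmid, grow triplicate 25 mL BL21(DE3) cultures alongside empty-vector controls. At OD600 0.6, add 0.1 mM IPTG and shake overnight at 18°C.
- Sonicate the cells and check for soluble protein by SDS-PAGE.
- Dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, then sonicate in Tris. Try palmitate and 3-hydroxypalmitate separately, since the hydroxy acid alone may give little signal.
- Add 100 µL lysate (1.5 mg/mL protein) and make up to 200 µL with 50 mM Tris pH 8, 5 mM ATP, 10 mM magnesium chloride and mixed amino acids including ornithine (try 1 mM each). Incubate for an hour at 30°C.
- Acidify, extract in glass by the Bligh and Dyer method, and dry the lower layer.
- Request LC-MS/MS in both polarities, looking for acyl amino acids that are absent from the controls and fall without ATP.

If nothing appears, try purified protein and other acids, including 0.1 mM indole-3-acetic acid, since preferences vary.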